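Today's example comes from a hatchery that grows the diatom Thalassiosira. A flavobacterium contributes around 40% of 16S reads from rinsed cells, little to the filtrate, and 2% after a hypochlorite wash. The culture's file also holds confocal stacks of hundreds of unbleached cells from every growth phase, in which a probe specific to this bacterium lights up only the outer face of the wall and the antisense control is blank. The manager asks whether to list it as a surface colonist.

Yes, list it that way. Let us go through why we can be so direct.

You should hesitate when a drop after bleaching is your only evidence of location. A bacterium that lives within an alga can show that drop too, perhaps because the chemical damages DNA inside the host, or perhaps because much of its population is in an extracellular stage. With sequences alone, you would say that it was closely associated and leave its position open until someone had looked.

Here, someone has looked. The imaged cells never met bleach, so the treatment could not have erased an internal population. The probe identifies the right organism, the control checks for nonspecific binding, and the stacks distinguish the wall from the interior. Enough cells and growth phases were covered to give a sparse or temporary internal stage a fair chance of appearing.

So tell the manager that it is a surface colonist. Cite the images for its location, give the two percentages as consistent with them, and complete the record.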